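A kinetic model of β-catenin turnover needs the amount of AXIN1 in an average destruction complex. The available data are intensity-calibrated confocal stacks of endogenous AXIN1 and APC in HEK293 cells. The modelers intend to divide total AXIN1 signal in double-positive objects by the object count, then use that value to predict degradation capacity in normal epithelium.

Suppose a cell contains n foci of mean signal s. In HEK293, adenoviral E1B-55k also concentrates endogenous AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear aggregate, with signal A. The pooled mean becomes (ns + A)/(n + 1), which exceeds s whenever A does.

Recovering s therefore requires co-staining E1B-55k, filling its 3D mask, and averaging only nonoverlapping objects, with A reported separately. Position cannot identify aggregates, and their visibility varies between labs, so measure A locally. Because sequestration may alter s itself, confirm it after knockdown and in E1B-55k-free cells before modeling.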